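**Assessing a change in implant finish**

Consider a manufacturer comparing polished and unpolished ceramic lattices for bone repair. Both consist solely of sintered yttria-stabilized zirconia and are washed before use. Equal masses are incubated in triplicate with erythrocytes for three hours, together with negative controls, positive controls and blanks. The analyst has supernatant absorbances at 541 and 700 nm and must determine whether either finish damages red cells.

The routine calculation is appropriate for these data. Subtract each 700 nm reading from its 541 nm reading, then remove the relevant blank to obtain A. Percent hemolysis equals 100 × (A_lattice − A_negative)/(A_positive − A_negative). Provided that the negative control remains intact and the positive is fully lysed, classify values below 2% as non-hemolytic and values above 5% as hemolytic.

Whether a few hours suffice depends on the chemistry of the specimen. Resorbable silicates and similar reactive ceramics progressively release ions and can shift the pH of the suspension. Their early results may understate lysis and conceal differences, which is why they are also read at 24 hours against controls incubated for just as long.

Stabilized zirconia, however, neither dissolves nor exchanges ions appreciably under these conditions, and polishing introduces no soluble phase. The reason for extending the incubation is therefore absent. The analyst should give the mean and spread for each finish, together with the exposure time. If both fall below 2%, both pass, and the finish can be selected for its mechanical or manufacturing merits.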